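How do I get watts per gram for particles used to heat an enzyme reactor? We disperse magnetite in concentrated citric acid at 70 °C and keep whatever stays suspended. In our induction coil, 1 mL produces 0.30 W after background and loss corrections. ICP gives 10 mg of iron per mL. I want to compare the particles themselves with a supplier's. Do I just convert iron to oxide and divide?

Your hot citric acid step stands out. It can turn roughly half the iron into complexes and ultrasmall fragments that ICP counts but that hardly heat, so your calculation would undersell the particles.

Run a frozen aliquot in a magnetometer to 5 T, subtract water and holder, and extrapolate the linear high-field portion to zero field. Divide that intercept by a size-appropriate core magnetization, about 50 A·m²/kg for 7–8 nm, to get magnetic oxide mass. Scale to grams in 1 mL and divide your 0.30 W by that. Keep ICP for checking what fraction of the iron is magnetic.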